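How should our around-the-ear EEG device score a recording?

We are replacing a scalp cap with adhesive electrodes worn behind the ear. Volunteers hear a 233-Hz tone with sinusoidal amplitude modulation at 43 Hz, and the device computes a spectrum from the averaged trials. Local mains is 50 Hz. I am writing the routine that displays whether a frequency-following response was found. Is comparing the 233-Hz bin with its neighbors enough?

Best answer: Have it examine 190 and 276 Hz as well. Modulation puts these sidebands into the sound, whatever electrodes you use, and a normal listener occasionally shows a peak at one while the carrier stays buried in noise. Both avoid your mains harmonics.

For all three bins, compute power over the average power of 20 clean neighbors. Display "detected," with the frequency, whenever any ratio tops 4.54, the 5% cutoff corrected for three tests. The benefit on your hardware is uncertain, so log sideband-only cases and retest them.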